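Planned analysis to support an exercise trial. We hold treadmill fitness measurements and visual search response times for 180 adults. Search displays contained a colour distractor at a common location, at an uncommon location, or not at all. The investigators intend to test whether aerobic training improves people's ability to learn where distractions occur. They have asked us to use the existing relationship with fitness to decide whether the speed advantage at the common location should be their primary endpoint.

A quick correlation could select an endpoint that reflects distractibility, because people captured more strongly have more to suppress. We will therefore calculate capture as uncommon-location minus distractor-absent time, reserving separate uncommon-location trials for it, and report the fitness correlation before and after partialling it out.

A few extreme adults could also create the endpoint's apparent reliability. We will flag bivariate outliers on odd versus even scores using robust distances, then estimate reliability and correlations with and without them. The endpoint goes forward only if it remains reliable and the association withstands both checks.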